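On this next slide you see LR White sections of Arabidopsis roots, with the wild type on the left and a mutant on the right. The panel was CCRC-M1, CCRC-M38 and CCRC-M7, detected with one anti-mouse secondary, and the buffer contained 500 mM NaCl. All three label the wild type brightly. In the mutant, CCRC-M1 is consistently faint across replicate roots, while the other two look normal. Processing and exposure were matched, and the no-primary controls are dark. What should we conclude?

Some of you will pause at that salt concentration. It matters when a panel includes the rat LM or JIM antibodies, which can bind inconsistently at 500 mM. For those, you would wash and dilute the secondary at 100 mM before trusting a weak image.

Now read the antibody names again. Every one is a mouse CCRC antibody, working in its customary buffer. We have no reason to lower the salt, so we interpret the pictures in the normal way.

The wild type shows that CCRC-M1 works under these conditions. The other two antibodies show that the mutant sections can be labeled and that the shared secondary is sound. Measure fluorescence in equivalent walls, subtract background and compare genotypes, counting each root as a replicate.

Our conclusion is that the mutant has less accessible CCRC-M1 epitope, which is found on fucosylated xyloglucan. Keep the claim that narrow. Reduced fucosylation, masking and a loss of xyloglucan could each produce this picture, and choosing among them takes further work, such as chemical analysis of the walls.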